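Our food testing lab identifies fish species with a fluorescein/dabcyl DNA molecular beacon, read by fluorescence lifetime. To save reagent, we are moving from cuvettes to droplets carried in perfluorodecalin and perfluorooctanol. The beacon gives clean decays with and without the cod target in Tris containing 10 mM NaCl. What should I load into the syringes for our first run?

Load 25 mM Tris at pH 7.5 with 150 mM NaCl and 0.2 mM MgCl2 as the buffer in every aqueous syringe. With that oil, low salt can alter a hairpin's decay even if it is indifferent to salt in a cuvette, so your 10 mM recipe could skew the species calls. Measure free and target-bound beacon in both formats using the new buffer, and raise the salt further in both if the lifetimes or amplitudes disagree. The suggested concentration comes from a single hairpin system, so let that agreement settle your final recipe.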